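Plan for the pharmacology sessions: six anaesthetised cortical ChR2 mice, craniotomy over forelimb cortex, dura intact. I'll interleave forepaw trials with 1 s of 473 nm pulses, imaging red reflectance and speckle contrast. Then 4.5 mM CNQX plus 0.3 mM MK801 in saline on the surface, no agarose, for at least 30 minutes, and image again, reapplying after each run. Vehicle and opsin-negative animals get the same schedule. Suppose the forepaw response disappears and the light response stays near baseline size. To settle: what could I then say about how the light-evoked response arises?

The obvious reading is that the light-evoked response does not need ionotropic glutamate transmission, whereas the sensory response does.

That would fail if the drugs stayed near the surface and unblocked deep synapses drove the response. However, the applied concentrations are roughly tens to hundreds of times those needed in slices, with no agarose barrier, a long soak and repeated top-ups. More importantly, the forepaw trials test the block in the same tissue. Thalamic input arrives mainly in layer 4, and losing its response indicates that the drugs have silenced the circuitry driving these signals. Blue light and the imaging are also both weighted towards the upper layers. Any surviving deep synapses would have to sustain nearly the whole light response while supporting no detectable forepaw response, which is implausible.

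The first reading holds. With responses preserved under vehicle and no light response in opsin-negative mice, I could say that activating ChR2-expressing cells drives the haemodynamic response largely independently of AMPA/kainate and NMDA receptor transmission.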